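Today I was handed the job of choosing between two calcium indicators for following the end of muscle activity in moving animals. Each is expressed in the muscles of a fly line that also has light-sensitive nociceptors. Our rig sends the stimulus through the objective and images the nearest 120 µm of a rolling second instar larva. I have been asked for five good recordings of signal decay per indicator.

I should budget about thirty rolls per indicator, or cross both indicators to a line that lets me activate Goro command neurons. I need muscles emerging from the bend, and our current trigger will seldom show them. Larvae roll toward nociceptive input, so roughly four fifths of my movies will show the facing muscles contracting. Recording only five rolls could easily leave me with nothing to fit.

Goro activation can give both views, possibly because it bypasses information about stimulus location. If the crosses take too long, I will accept the extra imaging. Either way, both indicators get the same trigger.

I will label every roll as contracting or relaxing, report those counts, and fit decay only to tracked muscles lengthening out of the bend. An even split of rotation directions will not substitute for that labeling. Nor can I use bright muscles disappearing into the bend, since I would be timing the loss of a clear image.

The expected yield has thin support, so I will check it in each line after one session.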